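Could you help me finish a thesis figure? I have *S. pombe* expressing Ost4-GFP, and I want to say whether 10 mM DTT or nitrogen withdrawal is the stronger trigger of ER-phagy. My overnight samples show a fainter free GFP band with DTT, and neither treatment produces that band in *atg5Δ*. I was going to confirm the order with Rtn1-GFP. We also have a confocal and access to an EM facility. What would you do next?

I would spend the effort on EM. DTT can suppress the vacuolar digestion that frees GFP, possibly enough to flip your order. Rtn1-GFP would share that bias, and *atg5Δ* shows only that processing needs autophagy.

Use *fsc1Δ*, where autophagosomes accumulate because fusion fails. After 12 hours with no treatment, DTT or no nitrogen, fix with 1% glutaraldehyde and 4% potassium permanganate. Score more than 50 consistently selected cells per condition for double rings, meaning autophagosomes with a membrane ring inside. Their ER origin is inferred from appearance.

Include *fsc1Δ yep1Δ*. Its selectivity is disputed, so losing double rings supports specificity only if ordinary autophagosomes remain.

On the confocal, image your Ost4-GFP strain with Cpy1-mCherry. Take the background-corrected share of cellular GFP inside vacuoles, minus the untreated share, as a rough, pH-sensitive delivery estimate.

Build the figure around double rings per cell and delivery, with cleavage in its own panel. Any budding yeast follow-up should use delivery imaging, since DTT-driven uptake there bypasses autophagosomes.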